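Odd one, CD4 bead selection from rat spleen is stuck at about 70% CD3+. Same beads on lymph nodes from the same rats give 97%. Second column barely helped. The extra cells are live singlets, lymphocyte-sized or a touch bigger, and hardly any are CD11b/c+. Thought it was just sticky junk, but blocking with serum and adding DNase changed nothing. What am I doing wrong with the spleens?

Probably nothing. The extra cells are most likely marginal zone B cells, most of which carry CD4 in rats, many at about T cell levels. They are abundant in rat spleen, essentially absent from lymph nodes and slightly larger than other lymphocytes. Specific binding to the beads would also explain why serum, DNase and a second column didn't help.

Plasmacytoid dendritic cells are the other candidate, being CD4-positive and CD11b/c-negative in rats, although 30% would be a lot. Rat monocytes and macrophages carry CD4 too, but your CD11b/c result argues against them.

To confirm, stain the selected fraction for CD3, CD45RA (OX-33), IgM, IgD and CD45R. Marginal zone cells will be CD45RA-positive, IgM-high and IgD-low, whereas plasmacytoid cells will be CD45R-positive without surface IgM. Check CD4 on the same population in unselected spleen, since the beads can mask it.

If they are B cells, deplete with anti-CD45RA before CD4 selection, using an LD column or equivalent so that no bead-labeled cells carry over. For either contaminant, you can instead use a rat pan-T negative selection kit followed by your CD4 beads, checking that its cocktail covers the culprit. Keep judging purity by CD3 and CD4 together, since CD4 alone would count these cells as T cells.

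Sorting CD3-positive, CD4-positive cells is the fallback, and if the experiment doesn't need splenic cells, pooled lymph nodes already give you what you want.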